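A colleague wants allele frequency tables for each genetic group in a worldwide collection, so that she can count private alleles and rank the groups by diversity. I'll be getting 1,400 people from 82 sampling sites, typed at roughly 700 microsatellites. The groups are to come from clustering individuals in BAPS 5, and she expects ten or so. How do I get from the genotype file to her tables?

Everything she wants depends on the partition, so that is where my effort goes. If distinct groups are merged, their frequencies get averaged, expected heterozygosity can be inflated, and an allele private to one small group gets credited to a larger one.

The tempting move is to set the maximum number of clusters, K, to 20 and accept anything below it. With this kind of data, BAPS 5 then misses better-scoring partitions, and she could end up with about half the tables she ought to have. The search fails in a way that depends on where it starts.

First I'll settle the filtering, so that every run has identical people and loci, under one model and the default uniform prior.

Next I'll cluster the 82 sites as units, with ten runs at K = 30, saving the best partition and its log marginal likelihood (logML). That partition places every person in a cluster, so its score is directly comparable with individual-level scores. An individual search that has room for that many clusters and scores lower has missed the optimum.

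I shouldn't build the tables from it, though, because some people may fit better apart from their neighbours. If our implementation lets me, I'll use it to start an individual search at K = 30, which reaches the same solution as a default search with a very high ceiling. Failing that, I'll take K into the high hundreds and be prepared to go above 700, half my sample. Seeing additional clusters is no reason to stop, as they arrive before logML has caught up.

Once I match or beat the site score, I'll freeze the top partition and describe it as the best found, since passing doesn't prove it optimal. Then I'll compute her frequencies, private alleles and diversity ranking from those memberships.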